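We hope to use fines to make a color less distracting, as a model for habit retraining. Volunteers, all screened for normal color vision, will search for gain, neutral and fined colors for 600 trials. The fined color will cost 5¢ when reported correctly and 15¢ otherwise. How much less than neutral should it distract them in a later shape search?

Your screening deals with the obvious concern, that some volunteers couldn't tell the colors apart. Consider instead that your fine is lightest when people do what you want to discourage. Relief from a heavier charge can build a habit, and here each detection brings 10¢ of relief. Expect more distraction than neutral, probably through reinforcement, which could wrongly persuade you that fining attention backfires.

Attach the fine to correct reports alone: −10¢ on 80% and +10¢ on 20%, reversed for gain, with errors and timeouts free for all colors. Surprisingly, people mostly persist in answering. Keep their successful selections level by always showing the color with the fewest so far.

Now expect distraction near neutral, bearing in mind that this test is poor at revealing suppression. Finish by asking why they lost money, and see whether those who name color are captured by it, as they should be if they learned to find it and then sit out the trial.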